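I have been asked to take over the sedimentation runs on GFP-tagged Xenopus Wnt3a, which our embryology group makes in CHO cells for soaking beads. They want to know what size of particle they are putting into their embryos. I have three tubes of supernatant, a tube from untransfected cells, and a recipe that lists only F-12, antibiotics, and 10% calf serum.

That recipe doesn't tell me whether the serum was inactivated at 56 °C, so I'll ask. I can't count on afamin carrying the Wnt, since heating compromises that pairing. With heated serum, I anticipate less at 7 S and mostly big assemblies. Those would be around half the signal anyway, and may well be active and separable by binding partners.

I'm extrapolating from mouse Wnt3a, though. I'll request cultures with matched unheated, heated, and heated-plus-afamin serum, then see whether the integrated 7 S signal falls and returns.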